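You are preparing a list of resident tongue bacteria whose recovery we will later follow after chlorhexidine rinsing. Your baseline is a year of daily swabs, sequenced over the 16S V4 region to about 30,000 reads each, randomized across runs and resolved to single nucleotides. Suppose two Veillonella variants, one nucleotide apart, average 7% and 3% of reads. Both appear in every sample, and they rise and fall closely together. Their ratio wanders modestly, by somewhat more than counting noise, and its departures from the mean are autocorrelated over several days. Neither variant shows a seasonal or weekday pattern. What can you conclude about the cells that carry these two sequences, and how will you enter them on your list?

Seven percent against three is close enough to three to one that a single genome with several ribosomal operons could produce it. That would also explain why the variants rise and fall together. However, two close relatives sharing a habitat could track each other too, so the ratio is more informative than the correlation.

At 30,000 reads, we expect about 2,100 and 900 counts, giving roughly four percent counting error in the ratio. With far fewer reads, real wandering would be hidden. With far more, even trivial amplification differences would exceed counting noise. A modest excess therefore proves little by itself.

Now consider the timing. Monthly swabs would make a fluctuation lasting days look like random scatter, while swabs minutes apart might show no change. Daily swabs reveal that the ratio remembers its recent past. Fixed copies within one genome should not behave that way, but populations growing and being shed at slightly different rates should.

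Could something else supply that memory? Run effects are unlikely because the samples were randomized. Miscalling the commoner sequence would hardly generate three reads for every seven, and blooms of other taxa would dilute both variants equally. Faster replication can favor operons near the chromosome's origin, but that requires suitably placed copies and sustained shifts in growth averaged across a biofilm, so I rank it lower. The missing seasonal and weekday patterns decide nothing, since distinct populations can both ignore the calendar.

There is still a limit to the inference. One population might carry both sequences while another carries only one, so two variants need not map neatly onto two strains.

How far does that limit reach? Suppose nine cells in ten carry three copies of the common variant and one of the rare, while the rest carry four of the rare. The reads would split about 68 to 32, close to what you see, and fluctuations in that small minority would give the ratio a memory. Most reads of both sequences would nevertheless come from the very same cells. Calling them one bacterium at seven percent and another at three would badly misdescribe that tongue.

The swabs cannot distinguish such a mixture from two relatives that track each other. For that we need to see the operons of individual strains.

I would therefore make a provisional joint entry, retaining each variant's counts, and search both sequences against complete genomes of Veillonella and its close relatives. A database with one sequence per species will not serve. Exact matches at different loci of one genome would support keeping a single entry, perhaps comprising several strains. Without such a match, the entry stays unresolved pending isolates from your subject. I am sure that the autocorrelation does not exclude a shared genome, while whether these residents have one remains open.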